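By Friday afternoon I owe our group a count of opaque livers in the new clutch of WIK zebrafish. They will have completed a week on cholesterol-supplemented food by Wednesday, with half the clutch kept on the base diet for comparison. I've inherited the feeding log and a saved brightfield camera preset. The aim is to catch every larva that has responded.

Counting back from Friday at 11:00, I need both groups fed for the last time at 09:00 on Wednesday and in food-free water by 11:00. Those 48 hours should let nearly every responder's liver turn dark. If I fed until Thursday, I could miss around a quarter, almost as many as with no fast. I'll check that the base-diet fish stay clear, because hunger alone can eventually cause steatosis. This interval is only lightly tested, so I'll image a few individuals daily from Wednesday, and I'll state the fasting time beside my count.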